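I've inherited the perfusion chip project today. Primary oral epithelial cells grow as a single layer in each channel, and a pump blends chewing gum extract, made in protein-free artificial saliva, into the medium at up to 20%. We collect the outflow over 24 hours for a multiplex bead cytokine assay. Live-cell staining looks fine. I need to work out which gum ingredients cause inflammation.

I'll pump blank saliva first, at 1, 2.5, 5, 10 and 20%, and divide each cytokine by its medium-only value. Salts alone can lift monolayer IL-8 up to roughly 15-fold in viable cells, so the staining clears nothing. Evidence is slim, and flow could change the size.

I'll take the highest percentage within a tolerance preset from control variation, fix it across doses, and divide extract by matched blank. If none passes, I'll extract in medium or pilot 3D tissue, where IL-8 seems steadier. Any new recipe or model gets new blanks.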